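A cell biologist naturally assumes that attached, undrugged cells are resting. Yet MC3T3-E1 bone precursors splice Xbp1, a sign of stress, for hours after replating. An afternoon treatment is then judged against an already raised baseline.

Likewise, someone stalling ribosomes expects to preserve their contacts with other proteins. Prolonged, strong treatment can lose those contacts, probably by triggering a shutdown of translation initiation. Each experimenter disturbs the intended reference state.

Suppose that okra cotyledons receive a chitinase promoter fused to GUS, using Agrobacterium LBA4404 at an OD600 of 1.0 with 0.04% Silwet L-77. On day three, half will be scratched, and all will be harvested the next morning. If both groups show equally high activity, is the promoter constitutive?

The controls undergo a procedure resembling the stimulus, and cells that are already responding may have little response left to give. Inoculation takes the place of replating or the stalling drug. Unscratched cotyledons may thus read high, disguising an inducible promoter as a constant one. Waiting solves the replating problem, but cannot be assumed to work while bacteria remain.

Upland cotton offers a guide. Its cotyledons express about tenfold more with LBA4404 than with GV3101, and fourfold more than with EHA105. Choose LBA4404 there for sensitivity, but EHA105 with 0.01% Tween 20 for stress regulation, because LBA4404 and Silwet both increase wound transcription. For okra, test all three strains with Tween for reporter activity and wound-marker induction, then repeat the scratching with the quietest usable one.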